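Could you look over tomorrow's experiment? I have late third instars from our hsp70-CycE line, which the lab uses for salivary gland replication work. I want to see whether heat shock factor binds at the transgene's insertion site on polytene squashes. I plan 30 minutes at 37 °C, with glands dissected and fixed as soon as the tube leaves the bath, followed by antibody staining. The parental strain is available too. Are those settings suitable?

Yes, go ahead at 37 °C. That temperature causes trouble in this line when nuclei must enter S phase together after the shock. They probably recover unevenly from the general block on transcription, which is why such experiments use 35 °C and dissection 70–90 minutes later. Your glands are fixed as the heating ends, so neither recovery nor S phase entry contributes to your measurement. A full shock strongly recruits heat shock factor, which is what you need.

1. Check the bath with a thermometer, and keep the larvae below water level in a damp tube with an air supply.
2. Heat small, staggered batches for your planned half hour so that none waits on the bench.
3. Dissect and fix promptly, then squash and stain as usual.
4. Process unheated transgenic larvae and heated parental larvae alongside them.
5. Use the native hsp70 loci at 87A and 87C as internal positive controls.

Look for a band at the insertion site that strengthens with heat and is missing from the parental strain.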